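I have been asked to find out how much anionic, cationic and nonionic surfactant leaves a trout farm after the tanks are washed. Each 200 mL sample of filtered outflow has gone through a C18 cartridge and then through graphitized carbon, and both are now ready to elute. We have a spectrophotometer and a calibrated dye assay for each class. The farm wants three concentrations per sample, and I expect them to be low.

My instinct is to combine the eluates for more signal, but that would reunite surfactants that interfere. C18 mostly catches anionics, carbon mostly catches cationics, and both hold nonionics. Together, anionics can hide cationics completely, while cationics exaggerate the nonionic reading.

So I will elute into two vials, dry each, and redissolve each in a measured volume of water. Because the split is imperfect, both extracts get all three assays, against their own cartridge blanks. Only then will I add, class by class: (C₁V₁ + C₂V₂)/V_sample, where C and V are each extract's concentration and volume.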